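A reactant can be perfectly usable and still lose its place to a better one.

In test-tube assays of one RNA polymerase, a poorly seated primer works weakly with some nucleotides, but gives no detectable product once a particular further nucleotide joins them. The newcomer probably takes over the active site.

In guanidine synthesis, the base tetramethylpiperidine attacks the intermediate meant for a secondary amine, lowering the yield, so chemists substitute a base that cannot compete. Each time, a supposed helper takes the intended reactant's turn.

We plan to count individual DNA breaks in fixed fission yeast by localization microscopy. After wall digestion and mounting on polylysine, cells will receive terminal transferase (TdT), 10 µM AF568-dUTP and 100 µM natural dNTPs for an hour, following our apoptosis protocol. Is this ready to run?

The spacers are also substrates, so they can exclude the label. The dye nucleotide stands where the primer or amine stood, with natural dNTPs as its rival. In cultured cells, such recipes miss breaks, probably because faster natural nucleotides build dye-free tails. Suspect an undercount in yeast too.

Unlike the base, the dNTPs aren't known to be better left out, so rebalance them first.

1. Start with 50 µM dye-dUTP and 10 µM total dNTPs, for 12 hours at 37 °C, dark and humidified.
2. On identically damaged yeast, hold the dye constant and vary dNTPs, then time.
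3. Adopt conditions where background-subtracted counts plateau while no-TdT controls remain low.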